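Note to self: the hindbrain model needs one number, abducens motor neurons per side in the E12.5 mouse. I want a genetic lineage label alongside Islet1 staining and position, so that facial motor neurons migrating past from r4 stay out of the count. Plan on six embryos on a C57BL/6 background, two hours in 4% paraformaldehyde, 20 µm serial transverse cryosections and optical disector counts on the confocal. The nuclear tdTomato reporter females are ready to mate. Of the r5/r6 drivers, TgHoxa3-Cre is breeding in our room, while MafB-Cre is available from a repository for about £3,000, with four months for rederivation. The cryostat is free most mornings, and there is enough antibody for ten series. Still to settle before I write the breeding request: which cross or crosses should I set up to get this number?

What I need from the label is to separate neurons born in r5, where the mouse abducens arises, from facial neurons born in r4. Either driver should do that in principle, so MafB-Cre is only worth £3,000 and four months if it fixes a real weakness of TgHoxa3-Cre.

I start with the cross. Cre carried in the egg could recombine the reporter everywhere, but my females carry the reporter and Cre comes from the male. Any ubiquitously red embryo would be obvious anyway. Could Cre have switched off by E12.5? That doesn't matter, since recombination is permanent. Could facial neurons turn red while crossing r5 and r6? They generally retain their r4 identity as they migrate, and I have no evidence that this driver fires in them. Ectopic labeling would show up as a red stream continuous with r4.

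Next I consider what else the labeled progenitors become. r5 also produces superior salivatory neurons, and r6 produces glossopharyngeal neurons, both Islet1 positive. They move dorsolaterally, so position should exclude most, although stragglers could lie near the abducens. MafB-Cre would label them too, so it offers nothing here. The opposite error is mosaic recombination, which would leave some abducens neurons unlabeled and lower my count. Nothing suggests this line has that problem, and a second driver would be an expensive, indirect test. Hb9 marks somatic motor neurons but not facial or visceral ones, so it can test both errors in the same sections.

After that, the tissue steps look sound. Two hours of fixation should preserve tdTomato and Islet1, two nuclear signals are easy to match, and a disector avoids counting split nuclei twice. Six embryos leave four series' worth of antibody spare.

I'm confident that one cross is enough. I'll request TgHoxa3-Cre males with the nuclear tdTomato females, timed for E12.5, until I have six labeled embryos, and I won't order MafB-Cre. On the first series I'll add Hb9, to confirm that the cells I count are Hb9 positive and that few Hb9-positive abducens neurons lack tdTomato.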